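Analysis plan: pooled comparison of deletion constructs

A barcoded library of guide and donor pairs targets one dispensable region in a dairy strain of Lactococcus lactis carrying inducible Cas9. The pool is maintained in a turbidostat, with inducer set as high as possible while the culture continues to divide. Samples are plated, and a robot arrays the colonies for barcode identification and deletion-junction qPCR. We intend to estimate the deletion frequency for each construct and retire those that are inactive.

A list drawn straight from the turbidostat could label usable guides as inactive. The instrument needs dividing cells, which restricts induction to what they can bear indefinitely. Editing requires only that they live through a short exposure, and weaker guides may work at the higher Cas9 levels this allows.

No construct will therefore be retired without a batch test. An uninduced portion of the library will be washed and exposed for one generation to roughly three, five and seven times the growth-arresting concentration, excluding doses that harm the Cas9-free parent. Selection for markers lost during repair will be omitted. Cells will recover on inducer-free agar before arraying.

Since this approach has little validation, uninduced and turbidostat samples will serve as controls. We will use the dose with the highest confirmed deletion frequency among those leaving enough colonies to cover the library. Confirmation will require PCR from outside the homology arms and sequencing.

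Frequencies will be reported separately for each induction regime. A construct with no deletions among n colonies will be assigned an approximate upper bound of 3/n for that regime alone.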